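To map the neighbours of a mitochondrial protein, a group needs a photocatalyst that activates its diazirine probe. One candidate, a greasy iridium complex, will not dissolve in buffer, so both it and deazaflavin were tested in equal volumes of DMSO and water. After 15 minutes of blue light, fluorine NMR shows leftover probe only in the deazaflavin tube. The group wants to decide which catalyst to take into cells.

**1. Does the leftover probe justify dropping deazaflavin?**

No. Under light, deazaflavin oxidises DMSO to dimethyl sulfone, and doing so shortens its own life. The mixture that keeps iridium dissolved thus imposes a handicap that deazaflavin would not face in cells. The size of that handicap is only roughly known.

**2. What should the group measure instead?**

It should measure deazaflavin's activity in buffer. Combine 980 µL of phosphate-buffered saline, pH 7.4, with 10 µL each of 10 mM diazirine and 1 mM catalyst in DMSO, leaving only 2% DMSO. Sparge sealed vials with argon for 10 minutes and illuminate at 450 nm for 1, 2, 5 and 15 minutes. Add a fluorinated standard. Percentage conversion is 100 × (1 − R/R₀), with R and R₀ the probe-to-standard integral ratios in lit and dark samples. A water-soluble iridium analogue provides a comparator in the same medium.

**3. Would complete conversion settle the choice?**

It would not. The group must still check protein labelling in aerated buffer, cell toxicity and activity with 10 mM glutathione, which can roughly halve deazaflavin's conversion.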